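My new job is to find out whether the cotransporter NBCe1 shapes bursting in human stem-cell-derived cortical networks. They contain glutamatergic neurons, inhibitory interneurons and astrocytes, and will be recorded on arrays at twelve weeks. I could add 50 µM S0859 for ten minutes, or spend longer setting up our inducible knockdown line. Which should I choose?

The quick option equates a drug's effect with one protein's job. If the drug also hits something else that shapes the outcome, I'll add the two together unknowingly. Catalase does this in honey assays: added to destroy peroxide, it also weakens antibacterial methylglyoxal, so peroxide gets too much credit.

My methylglyoxal would be the interneurons' inhibition. Losing it should strengthen bursts, and I'd wrongly call NBCe1 a brake.

In hippocampal cultures, this dose can eliminate postsynaptic GABA-A responses within minutes, sparing glutamatergic currents. For human cells that's only a suspicion, but I'll choose knockdown, verifying slower pH recovery and preserved GABA-A conductance. Before trusting any S0859 data, I'll test responses to 30 µM isoguvacine in tetrodotoxin, with and without drug.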